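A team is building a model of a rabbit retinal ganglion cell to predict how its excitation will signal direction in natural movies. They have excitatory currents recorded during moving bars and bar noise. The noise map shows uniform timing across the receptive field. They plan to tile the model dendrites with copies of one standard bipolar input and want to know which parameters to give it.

**Does uniform timing justify identical inputs?**
No. Differences in field size, orientation or surround can yield almost as much direction selectivity as kinetic differences, yet stay hidden in the pooled map.

**Where should the parameters come from?**
Image glutamate at single terminals during bar noise at several orientations. Give each model input its own measured position, time course, width, elongation and surround.

**What must precede the movie predictions?**
These spatial mechanisms have only simulation support here, so predict held-out motion responses at several speeds. Then equalize each property in turn to learn which matters.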